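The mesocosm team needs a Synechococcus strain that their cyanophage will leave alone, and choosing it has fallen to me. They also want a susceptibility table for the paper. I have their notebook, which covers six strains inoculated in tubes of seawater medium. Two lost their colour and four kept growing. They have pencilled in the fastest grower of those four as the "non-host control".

"Non-host" claims more than these tubes show. With Ostreococcus viruses, survival in liquid can go together with clearing in soft agarose, and occasionally only the liquid culture lyses. I can't assume the same gap in a cyanobacterium, but I can check directly.

I'll test all six strains both ways, using one phage stock and the same starters, lighting and temperature. I'll spot lysate in duplicate on soft agarose lawns and follow parallel tubes by fluorescence, divided by uninfected controls. The agarose strength and timing will have to suit Synechococcus. Any disagreement gets repeated with serial dilutions, since strong lysate might clear a patch without multiplying, while distinct plaques at high dilution indicate propagation.

A control strain could also release phage without crashing. I'll therefore calculate ln(final/initial phage concentration) and verify increases by titrating on the isolation host against a cell-free control.

The table will show plate lysis, liquid lysis and production separately. If a strain is negative on all three, I'll recommend it as showing no detected lysis or production.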